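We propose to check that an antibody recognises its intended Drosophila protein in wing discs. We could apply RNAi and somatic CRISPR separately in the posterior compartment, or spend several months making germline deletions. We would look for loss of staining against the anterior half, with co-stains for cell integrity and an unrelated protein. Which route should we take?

Take the first. Relying on two concordant methods is risky when one nonspecific effect could satisfy both, much as several yeast assays that detect only death or inhibition all overlook a change of shape. RNAi and somatic CRISPR can mislead when scored by lethality or immobility, probably because unrelated injuries converge on a sick fly.

Your readout offers no such catch-all outcome. You are asking whether one signal disappears from intact cells that retain another, and general sickness would not meet that test. Image both compartments at identical settings. If each reagent selectively removes the posterior signal, accept the antibody for this tissue and proceed without the deletions.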